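When ferrostatin-1 returns prostaglandin release to normal, it is easy to conclude that the whole rise came from ferroptosis, the kind of cell death it prevents. Yet the drug can depress release in healthy cells too, possibly by depriving synthesis of lipid peroxides. The rise may survive on a lowered baseline.

A similar trap awaits anyone shrinking blood clots with GsMTx-4. Known as a blocker of force-sensitive channels, it also dampens P2X1, a platelet receptor that promotes clotting, so it should be tested with P2X1 already blocked in both groups. In each field, a fair control must share the drug's other effect.

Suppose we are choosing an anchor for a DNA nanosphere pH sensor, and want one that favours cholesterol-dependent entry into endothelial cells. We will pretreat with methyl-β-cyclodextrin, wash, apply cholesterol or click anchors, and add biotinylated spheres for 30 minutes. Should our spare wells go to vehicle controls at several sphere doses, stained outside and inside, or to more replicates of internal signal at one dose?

Again, one compound is being trusted to isolate one process, although another feeds the same readout. If both are suppressed, replication just makes an overestimate more precise. Attachment is our counterpart of baseline synthesis or P2X1. Cyclodextrin may interfere particularly with cholesterol anchoring, so we might select that anchor for its apparent route when it merely holds less well after treatment.

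Take the first option. Endocytosis inhibitors applied in advance can diminish nanosphere binding as well as uptake, even with synthetic anchors, so expect both signals to sink. With the cause unknown, we have no second receptor to block, and must match binding instead. Saturate surface spheres with one streptavidin colour, permeabilise, and stain internal spheres with another. For each anchor, plot internal against surface signal across the vehicle doses. Favour an anchor for this route only if its cyclodextrin-treated cells take in less than control cells carrying the same surface load.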